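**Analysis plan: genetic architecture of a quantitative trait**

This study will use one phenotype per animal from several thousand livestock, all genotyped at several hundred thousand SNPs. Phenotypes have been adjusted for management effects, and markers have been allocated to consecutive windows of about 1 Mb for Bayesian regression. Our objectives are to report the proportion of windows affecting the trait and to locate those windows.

A pilot will estimate the proportion from approximately 50,000 regularly spaced markers under a single SNP-effect variance. The main analysis will use every marker, with the proportion locked at the pilot's posterior mean.

We separate these stages because markers greatly exceed records. At full density, a single variance can drive the estimate towards one, and per-window variances tie it to its initial setting.

As validation is limited to simulations, we will require agreement from widely separated starts and recovery of known proportions simulated on our genotypes. Otherwise, we will thin further or present several assumed values.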